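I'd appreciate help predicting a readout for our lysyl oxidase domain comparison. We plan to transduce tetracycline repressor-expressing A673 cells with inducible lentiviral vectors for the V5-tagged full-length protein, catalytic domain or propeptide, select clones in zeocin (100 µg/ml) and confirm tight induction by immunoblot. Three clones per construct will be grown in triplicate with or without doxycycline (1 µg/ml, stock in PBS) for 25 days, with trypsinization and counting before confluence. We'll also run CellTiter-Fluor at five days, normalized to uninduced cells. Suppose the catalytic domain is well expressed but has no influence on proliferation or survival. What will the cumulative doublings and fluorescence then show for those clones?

Doxycycline binds the tetracycline repressor and releases it from the operator, switching on the construct. Each clone thus serves as its own control, with the same integration site and selection history in both arms. Cumulative doublings sum log2(cells harvested/cells seeded) over the passages, while CellTiter-Fluor measures a live-cell protease activity that tracks viable cell number.

If the domain has no effect, the remaining difference is doxycycline itself, since the PBS vehicle is inert. Doxycycline can inhibit mitochondrial translation, but marked growth inhibition generally takes roughly 5 to 10 µg/ml or more. Your 1 µg/ml is a routine induction dose, at which modest metabolic changes should cost a tumour line in glucose-rich medium little growth. For scale, even a 2% slowing would remove only about half a doubling from a rough total of 20 to 25, comparable to accumulated counting and seeding error. The protease readout also does not depend directly on mitochondrial metabolism. The inducer is therefore unlikely to create a convincing growth phenotype here.

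Expect cumulative doublings to rise approximately linearly over the 25 days, with the induced and uninduced curves essentially overlapping for each catalytic domain clone. The three clones may differ from one another in baseline slope. At five days, induced fluorescence will be about 100% of the uninduced value, within ordinary well-to-well scatter, despite a strong V5 band on the immunoblot.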